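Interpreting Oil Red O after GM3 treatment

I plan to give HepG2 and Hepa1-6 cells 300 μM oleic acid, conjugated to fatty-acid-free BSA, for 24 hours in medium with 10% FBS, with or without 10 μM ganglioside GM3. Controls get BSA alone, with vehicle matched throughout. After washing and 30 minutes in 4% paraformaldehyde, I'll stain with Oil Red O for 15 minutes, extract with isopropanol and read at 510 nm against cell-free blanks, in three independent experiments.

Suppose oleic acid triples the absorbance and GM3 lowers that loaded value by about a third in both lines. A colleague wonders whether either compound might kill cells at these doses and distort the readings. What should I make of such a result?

Your absorbance reports the dye retained in each well, which is essentially neutral lipid per cell multiplied by the number of attached cells, plus background. Your colleague's mechanism is therefore possible in principle. If GM3 did nothing to lipid storage, though, it would have to leave you with about a third fewer cells within 24 hours, in both lines, to produce this result.

That is unlikely at these doses. BSA-bound oleate at 300 μM is a routine, well-tolerated load for hepatoma cells, which store it readily as triglyceride, and any cell loss it caused would reduce the threefold rise. GM3 at 10 μM is also modest, particularly with serum and albumin binding much of it. It can dampen growth factor signalling, so slower proliferation is conceivable. However, with doubling times of roughly one to two days, a one-third deficit would require anything from a severe slowdown to complete arrest. A small difference in cell number is plausible, but one large enough to explain the effect is not likely, and it should be visible as a thinner monolayer.

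Dye sticking to plastic or precipitating can also add signal. Your cell-free blanks account for most of that, and with BSA and vehicle matched there is little reason for it to fall selectively in GM3 wells.

I would read the result as showing that GM3 reduces neutral lipid accumulation in oleate-treated cells of both lines. With controls set to 1, the signal goes from 3 to about 2, so the reduction equals about half of the oleate-induced increase. A nuclear count or protein measurement in parallel wells would answer your colleague cheaply, and I would expect the effect to survive that correction. The stain will not tell you whether GM3 acts on uptake, esterification, breakdown or export.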